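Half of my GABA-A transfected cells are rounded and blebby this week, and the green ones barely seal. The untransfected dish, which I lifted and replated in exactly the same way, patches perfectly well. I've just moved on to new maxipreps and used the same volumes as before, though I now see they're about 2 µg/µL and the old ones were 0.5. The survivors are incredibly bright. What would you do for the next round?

I'd go back to the old DNA mass, which means a quarter of the volume. You've been adding four times as much, and very bright survivors alongside healthy untransfected cells fit overexpression toxicity. If the reagent volume stayed the same, the DNA to reagent ratio has shifted too.

Dilute an aliquot of each maxiprep to 0.5 µg/µL, checking them individually to preserve the subunit ratio, and use your original recipe. About 1 µg total per 35 mm dish is typical, with GFP making up roughly a tenth if it's on a separate plasmid. Set up a second dish with half your old amount, topped up with empty vector. Change the medium after four to six hours, record at 24 to 48 hours, and pick smooth, dim to moderately green cells.

If any old DNA remains, run it alongside at equal mass. If only the new preps still make cells sick, suspect endotoxin and remake them with an endotoxin-free kit. If old and new both do, try a reagent-only dish and reduce the reagent if that suffers too.

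Should the trouble persist only in receptor-expressing cells, 50 to 100 µM picrotoxin during culture is worth trying to block spontaneous openings, with a thorough washout before recording. I wouldn't use this week's survivors for data, as their currents may be too large to clamp properly.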